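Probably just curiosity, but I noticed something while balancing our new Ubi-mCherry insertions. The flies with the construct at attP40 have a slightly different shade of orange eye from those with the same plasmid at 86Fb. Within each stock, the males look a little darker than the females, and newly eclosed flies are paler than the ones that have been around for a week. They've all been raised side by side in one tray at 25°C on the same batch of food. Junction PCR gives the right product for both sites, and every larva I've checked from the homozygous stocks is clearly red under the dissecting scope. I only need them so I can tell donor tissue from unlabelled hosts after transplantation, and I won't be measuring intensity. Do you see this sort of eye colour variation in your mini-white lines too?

That variation is completely normal for mini-white lines:

- The two sites differ because surrounding chromatin affects mini-white expression.
- Males are often darker because mini-white retains some dosage compensation, even on autosomes.
- Eyes darken as pigment accumulates after eclosion.

With correct junctions and clearly red larvae, you're ready to transplant. Use whichever homozygous stock is healthier and easier to see in your donor tissue. If you ever use eye shade to pick homozygotes, compare flies of the same site, sex and age.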